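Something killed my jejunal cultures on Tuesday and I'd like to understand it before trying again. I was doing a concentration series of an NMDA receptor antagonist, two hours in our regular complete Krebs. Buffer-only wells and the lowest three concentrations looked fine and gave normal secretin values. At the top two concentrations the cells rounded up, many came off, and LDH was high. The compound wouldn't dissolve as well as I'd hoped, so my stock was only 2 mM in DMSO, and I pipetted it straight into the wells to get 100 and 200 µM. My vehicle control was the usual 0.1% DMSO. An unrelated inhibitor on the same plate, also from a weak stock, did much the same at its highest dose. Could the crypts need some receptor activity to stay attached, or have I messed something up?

It was almost certainly the DMSO. Reaching 100 and 200 µM from a 2 mM stock gives 5% and 10%, enough to damage cells over two hours, and your 0.1% vehicle didn't control for that. The unrelated inhibitor fits too, so there's no reason to invoke receptor activity.

To confirm, run 5% and 10% DMSO alone and measure LDH. If those wells survive, suspect compound precipitation or toxicity and look for crystals.

Next time, premix dilutions in warm Krebs and match DMSO in every well, ideally at 0.1% and no more than 0.5%. That caps your present stock at 10 µM, so for higher doses use a water-soluble salt or an antagonist such as D-AP5. Check the DMSO in your lower doses before keeping those secretin values, too.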